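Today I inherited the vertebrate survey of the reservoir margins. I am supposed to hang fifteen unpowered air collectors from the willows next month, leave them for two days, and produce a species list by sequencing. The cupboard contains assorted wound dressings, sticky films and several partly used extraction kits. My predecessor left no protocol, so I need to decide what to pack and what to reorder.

My instinct is to grab the stickiest surface, but I need DNA that extracts and amplifies cleanly. Paraffin dressings could cost me half my species list, and adhesive plate seals give stray bands that cleanup is unlikely to cure. I will pack dry sterile cotton gauze and reorder DNeasy Blood & Tissue, lysing each piece whole for an hour without beads. Using up the other kits could throw away cotton's advantage. This pairing has not been widely tested, so I will check a few extracts on a gel and judge it by wild taxa per collector.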